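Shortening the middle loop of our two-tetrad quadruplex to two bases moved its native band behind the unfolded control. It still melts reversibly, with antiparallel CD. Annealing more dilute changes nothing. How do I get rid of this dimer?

It may well be a monomer. Loop topology alone can put a two-tetrad monomer slightly behind its unfolded strand, where dimers also run. Dilution changing nothing supports this, as does reversible melting if the heating and cooling curves overlap. A two-base middle loop between outer loops of three bases, or three and four, can favour a slow antiparallel chair with anticlockwise loops. That pattern is tentative, especially with flanking bases or loops other than thymidine, and shorter outer loops favour multimers, so check strand number first.

The quickest test is to melt it at about 2 and 20 µM in identical buffer, following 295 nm on heating and cooling at 0.2°C per minute. A dimer's melting temperature should rise by several degrees with concentration, often with hysteresis, while a monomer's stays put. For confirmation, anneal it with an equal amount of a version carrying a tail of four to six thymidines, and run the mixture beside each oligo alone. A new intermediate band shows that the strands associate. Keep potassium in the gel and running buffer, and include the parent oligo. Native mass spectrometry can settle an ambiguous result, although ammonium buffer may change the fold.

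By NMR, a two-tetrad monomer shows several imino peaks above 12.0 ppm and loses all imino signals immediately in D2O. Multimers resonate mostly below 11.7 ppm, and their buried tetrads retain signals overnight. NMR concentrations can create multimers absent from your gel, so also check a tenfold dilution.

If it is a monomer, there is nothing to remove, and you can carry on once you have checked that it retains the activity you need.

If it is a dimer, try heating it at about 1 µM to 95°C for five minutes and snap cooling on ice, with potassium reduced to 10 to 20 mM. Check it immediately and the next day, because a trapped monomer may convert back. As dilution has already failed, I would give this only one attempt. Purifying a monomer is also unlikely to help when there is no separate band to recover.

The more dependable fix is to restore the middle loop to three bases, or to its original length. If it must stay at two, try different loop bases or lengthen the outer loops by one. Flanking thymidines help mainly when dimers form by end stacking, which is less likely for an antiparallel fold.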